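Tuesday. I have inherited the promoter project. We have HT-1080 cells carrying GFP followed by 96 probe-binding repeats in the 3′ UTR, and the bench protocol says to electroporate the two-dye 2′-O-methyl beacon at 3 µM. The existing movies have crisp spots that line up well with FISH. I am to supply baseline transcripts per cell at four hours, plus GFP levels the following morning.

Three micromolar is more than I should need, and it falls in the range where these probes can push up their target's mRNA and protein. They may stabilize the message, though that is unproven. The FISH overlap doesn't reassure me, since any extra transcripts would appear in both channels.

So I have two jobs. First, how little probe will do? I'll load 0.05 to 5 µM, fix at five hours, run coding-region single-molecule FISH, and plot the fraction of FISH spots with a beacon partner. I expect that curve to flatten by 0.4-0.8 µM.

Second, does loading alter expression? I need quantitative RT-PCR and GFP flow cytometry across those doses, with cells pulsed without probe as my baseline. I'll sample at 24 hours and also at four, because I can't assume the early response matches the late one. Some lines don't respond at all, so I must use ours.

I'll adopt the smallest dose on the flat part that leaves both readouts at baseline. Until then, I'm marking the 3 µM numbers as possibly too high.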